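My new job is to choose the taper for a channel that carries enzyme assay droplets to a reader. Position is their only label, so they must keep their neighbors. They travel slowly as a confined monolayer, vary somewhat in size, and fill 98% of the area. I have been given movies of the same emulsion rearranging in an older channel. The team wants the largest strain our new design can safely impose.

My strain limit depends on when a contact gives way. If I extrapolate to zero flat length, I could approve a taper that scrambles the samples. Even non-adhesive contacts under slow shear can snap shut with about one junction width remaining.

That size is only a rough guide, so I will mark the onset of rapid collapse across many filmed exchanges and check it at other camera and flow speeds. I will then choose a strain that keeps the shortest contacts above that length, with a margin. At this packing, vertex simulations are unreliable, so the images must decide.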